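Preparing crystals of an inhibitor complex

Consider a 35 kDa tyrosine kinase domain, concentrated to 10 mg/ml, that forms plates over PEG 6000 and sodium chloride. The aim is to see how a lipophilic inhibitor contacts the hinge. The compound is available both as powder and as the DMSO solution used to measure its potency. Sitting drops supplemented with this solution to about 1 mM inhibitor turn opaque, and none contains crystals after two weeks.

A clear stock shows only that a compound dissolves in DMSO. In the drop, most of that solvent power is lost, and the inhibitor may precipitate heavily enough to prevent crystallization. Lowering the dose can sacrifice occupancy, so the stock solvent should be changed first.

Prepare a vehicle containing, by volume, 25% Cremophor EL, 24.5% ethanol and 40% PEG 400, with 5 mM Tris-HCl pH 8.0. Dissolve dry inhibitor in it to 10 mM. Combine 1 µl each of protein and reservoir solution, add 0.2 µl of this stock, and equilibrate as usual. The inhibitor starts at about 0.9 mM, probably held partly in surfactant micelles.

The formulation has little evidence behind it and may not suit every protein. Test it beside DMSO, with ligand-free and protein-free drops for each solvent. Precipitate in the absence of protein indicates insoluble ligand, whereas precipitate in the absence of ligand suggests that the protein tolerates the vehicle or reservoir poorly. Any crystals obtained require an omit map to establish that the inhibitor is bound.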